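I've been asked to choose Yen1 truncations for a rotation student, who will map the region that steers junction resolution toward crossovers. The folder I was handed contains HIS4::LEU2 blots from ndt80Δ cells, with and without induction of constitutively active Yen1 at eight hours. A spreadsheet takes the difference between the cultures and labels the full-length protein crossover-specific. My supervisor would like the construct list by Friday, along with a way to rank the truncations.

Cells held in ndt80Δ arrest go on making double-strand breaks, so noncrossovers keep forming throughout these time courses. Yen1 probably cuts some of their precursors, which would make the spreadsheet subtract noncrossovers that the induced cells never made. There may be no crossover-steering region to map.

I need to retest the full-length protein before ordering anything. I'll move it into a REC104-FRB anchor-away strain and let junctions accumulate until 80–85% of cells show full Zip1 synapsis. Then I'll stop breaks with 1 µg/mL rapamycin, wait roughly an hour, sample, and induce with 4 µM β-estradiol. Everything depends on junctions and both products staying flat with rapamycin alone. If they drift, I'll check depletion and wait longer.

From XhoI/NgoMIV lane percentages, I'll divide the rise in crossovers by the rise in noncrossovers between induction and twelve hours, within the culture receiving both drugs.

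If that comes out near one, I'll recommend dropping the mapping. Even if strong bias survives, duplicates at one hotspot won't rank subtly different truncations.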